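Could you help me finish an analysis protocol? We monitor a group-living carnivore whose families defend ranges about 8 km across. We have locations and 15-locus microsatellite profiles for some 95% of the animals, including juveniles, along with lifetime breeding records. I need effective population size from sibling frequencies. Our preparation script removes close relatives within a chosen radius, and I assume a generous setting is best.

Start at 8 km. With coverage this complete, a generous radius can depress Ne, perhaps by 40%, although theory predicts an increase. Support for this is limited to wolves, so also run 4 and 20 km, recording sample sizes.

Compare each result with demographic Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults, and k and V are the mean and variance of offspring establishing territories, counted over parents' completed lives. Keep the radius that follows this benchmark best across generations.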